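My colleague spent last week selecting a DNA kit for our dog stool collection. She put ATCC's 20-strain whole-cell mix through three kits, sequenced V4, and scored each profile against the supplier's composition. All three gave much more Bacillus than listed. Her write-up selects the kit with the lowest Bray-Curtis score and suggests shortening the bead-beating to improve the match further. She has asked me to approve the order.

Hold the order until all three kits have also been tested on another supplier's whole-cell mock. The ATCC product can return around 30% Bacillus against a nominal 6% with otherwise sound methods. Her score may therefore reward whichever kit recovers Bacillus worst, and gentler beating could lose tough cells from real stool.

She should extract both mocks in duplicate with each kit, adding blanks and split stool from at least three individual dogs. A matching DNA standard will check the later steps. She should then compare genus shares with expectations weighted by 16S copy number, treating about threefold as achievable for cells.

If every kit recovers the new mock while distorting ATCC's in the same way, she should report the ATCC result but remove it from the ranking. The choice then rests on the new mock, the blanks and convenience, provided that dogs differ far more than kits do. If both mocks fail throughout, she should examine the shared steps. The excess rests on limited evidence, so qPCR and a fresh lot would be worthwhile.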